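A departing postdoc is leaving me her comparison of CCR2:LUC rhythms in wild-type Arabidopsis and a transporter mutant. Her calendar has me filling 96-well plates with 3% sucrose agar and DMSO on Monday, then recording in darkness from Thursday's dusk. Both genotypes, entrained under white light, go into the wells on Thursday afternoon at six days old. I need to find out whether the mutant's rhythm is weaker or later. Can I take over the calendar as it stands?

The wells hold only medium from Monday until Thursday. That gap catches my eye because Arabidopsis seedlings kept in wells for one to three extra light/dark cycles show progressively weaker, later rhythms in darkness. Mine do no such waiting. They arrive at six days old and are recorded that evening, so whether age or the wells drive that deterioration, neither applies.

I can read a difference between genotypes in the usual way. I'll pour on Monday, transfer and start on Thursday, and compare phase and relative amplitude error as she planned.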